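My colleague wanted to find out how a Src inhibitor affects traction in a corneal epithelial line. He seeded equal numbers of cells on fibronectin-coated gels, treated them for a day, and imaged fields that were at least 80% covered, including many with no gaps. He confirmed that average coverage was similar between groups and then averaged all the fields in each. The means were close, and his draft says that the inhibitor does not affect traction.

The draft's conclusion does not yet follow. Untreated epithelium can pull nearly three times as hard at 80% coverage as it does once closed. Treated cells holding a middle value would lie below controls in open fields and above them in closed ones, and his average would cancel the two effects. Keeping just one coverage would give only half of that picture.

He should first separate the existing fields by coverage and plot absolute traction for both groups. He should then run vehicle and inhibitor together at about 80% and at complete closure, varying seeding while holding culture time and exposure constant. Two or three gels per condition in three or more independent experiments is a sensible start.

Using root mean square traction under cells, averaged by gel and then experiment, he should calculate ln(treated/control) in each state and a confidence interval for the closed-minus-open difference. If only controls decline, and the treated response is tightly estimated and above noise, treated cells lack the drop at closure. This pattern rests on limited evidence, and his null result may yet survive the test.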